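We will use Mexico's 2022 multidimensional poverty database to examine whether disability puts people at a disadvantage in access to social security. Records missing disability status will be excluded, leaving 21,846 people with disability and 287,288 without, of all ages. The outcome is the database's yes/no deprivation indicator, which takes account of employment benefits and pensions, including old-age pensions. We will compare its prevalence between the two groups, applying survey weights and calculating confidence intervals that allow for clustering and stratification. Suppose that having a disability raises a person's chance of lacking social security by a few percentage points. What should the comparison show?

The indicator counts old-age pensions, which matters because disability is concentrated among older people. By 2022, Mexico's non-contributory pension reached most people aged 65 and over, making them much less likely to be classed as deprived than younger people, many of whom depend on informal work.

As a rough illustration, suppose 40% of people with disability are 65 or older, against 7% of the rest, and deprivation is 25% at those ages and 55% below them. Age alone would give prevalences of 43% and 53%. Adding a true penalty of three points would still leave the disability group about seven points lower.

The pooled comparison will therefore probably show less deprivation among people with disability, even though disability raises the risk. Survey weights preserve the real age difference, and the large sample will only make the misleading gap look precise. We will instead compare within age bands, with a break at 65, and report an age-standardised difference using the same survey design. The supposed disadvantage should emerge there.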